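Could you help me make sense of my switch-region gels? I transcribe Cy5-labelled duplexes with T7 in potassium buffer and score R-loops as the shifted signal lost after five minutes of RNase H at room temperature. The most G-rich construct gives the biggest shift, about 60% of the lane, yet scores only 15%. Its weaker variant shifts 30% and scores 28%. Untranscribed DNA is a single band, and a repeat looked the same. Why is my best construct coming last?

Your best construct is probably coming last because its R-loops resist RNase H, so your score undercounts them. The weaker variant loses nearly all its shift, which shows the enzyme works. There are three likely explanations.

1. G-quadruplexes protect the R-loop. Potassium stabilises them on the displaced strand, and those with short loops between G runs resist most. This varies with template and enzyme, so check yours.
2. Digestion is incomplete. Five minutes at room temperature is mild for abundant, G-rich hybrids. Try 5 U per 10 to 20 µl for 30 minutes at 37 °C.
3. Polymerase or tangled RNA remains attached. Treat with RNase A in high salt, then proteinase K, before loading.

To separate these, transcribe in potassium and lithium side by side, then digest for 0, 5, 30 and 60 minutes at room temperature and 37 °C, with a mock digest. A shift that keeps falling means underdigestion, while resistance mainly in potassium points to quadruplexes.

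Quadruplexes can also outlast the hybrid, so run a quadruplex-only marker: untranscribed DNA cooled slowly from 95 °C in 100 mM KCl and 40% PEG-200. R-loops should run above it and vanish when 1 mM ITP plus 4 mM GMP replaces GTP, weakening the hybrid. Using 7-deaza-GTP plus GMP should remove only species with RNA in the quadruplex. Check RNA yield with both.

If the shift still persists, include RNase H during transcription. Losing the band then suggests that it needs a hybrid to form.

Rank the constructs by the verified R-loop bands' share of the undigested lane, and report RNase H resistance separately.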